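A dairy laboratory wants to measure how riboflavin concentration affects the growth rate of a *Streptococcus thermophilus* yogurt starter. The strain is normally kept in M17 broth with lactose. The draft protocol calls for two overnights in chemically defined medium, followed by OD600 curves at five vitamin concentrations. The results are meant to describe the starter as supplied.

**1. What does the draft assume about the overnights?**

It assumes that they change only physiology. In the related *S. agalactiae*, one to three overnights in defined medium can enrich mutants of *fabT*, the gene for the fatty acid synthesis repressor. Curves from such cultures may overstate the original strain's growth. That evidence is limited to one strain background and recipe, so for this starter it is only a possibility to test.

**2. How should the inoculum be prepared meanwhile?**

Enter defined medium as late as possible. Raise three colonies separately in lactose M17, subculture to exponential phase, wash twice in riboflavin-free medium and inoculate at OD600 0.05. Include a riboflavin-free control to reveal background growth. Omit the first one or two doublings when fitting log OD, and compare *fabT* sequences from whole inocula and endpoints.

**3. What would justify the original protocol?**

Passage triplicate cultures in both media and sequence the populations after passages one and three. Genome sequencing is preferable here, because another species might change at other genes. If they remain wild type, preculture in defined medium is reasonable.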